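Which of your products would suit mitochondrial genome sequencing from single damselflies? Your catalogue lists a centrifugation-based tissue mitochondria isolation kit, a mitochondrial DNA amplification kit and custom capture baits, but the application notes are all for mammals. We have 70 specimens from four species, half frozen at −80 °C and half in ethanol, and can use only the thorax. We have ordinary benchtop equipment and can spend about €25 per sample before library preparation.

Custom capture baits are the best fit of the three, because they work on both frozen and ethanol-preserved material and tolerate fragmented DNA. The isolation kit needs intact mitochondria, which ethanol destroys and freezing damages. An amplification kit with mammalian primers is unlikely to work on damselflies.

You may not need any of them, though. Thoracic flight muscle is rich in mitochondria, so I'd first try shallow sequencing of total DNA. Blot and air-dry the ethanol specimens, digest the muscle overnight with proteinase K at 56 °C, and purify on a standard spin column, usually for €3 to €5 each. Keep half of each thorax in reserve if size allows.

Pilot one frozen and one ethanol specimen per species at about 2 Gb each, using paired 150 base reads. Even 0.1% mitochondrial reads would give roughly 125-fold coverage. If that works and your sequencing quote fits, process the rest the same way.

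If coverage is poor, design baits from the best assemblies of all four species and capture about eight indexed libraries per reaction, grouped by species and preservation. That means roughly ten reactions, so ask us for a quote including design and minimum order to check against your €1,750 total. The libraries you have already made can go straight into capture.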